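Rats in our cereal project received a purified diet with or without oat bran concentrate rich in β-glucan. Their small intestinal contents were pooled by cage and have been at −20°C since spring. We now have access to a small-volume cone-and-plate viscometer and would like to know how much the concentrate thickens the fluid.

Ordinarily you would thaw, spin and measure, but that can miss virtually the entire β-glucan effect. Freezing probably gathers the chains into aggregates that thawing fails to dissolve.

Let B be background viscosity, G the concentrate's thickening capacity, and r the fraction still expressed after thawing. Controls read B and treated samples read B + rG. When r approaches zero, the groups match however large G is.

Heat recovers some thickening, G′, but also raises the background to B′, perhaps twice B. Subtracting an unheated control leaves G′ + B′ − B, which overstates the effect. Hence:

G′ = heated treatment viscosity − heated control viscosity.

Spin each thawed, mixed pool at 12,000 × g for 10 minutes and divide the supernatant. Hold one portion, sealed, at 80°C for 10 minutes, then mix and cool it. Read both portions at identical temperature and shear rate, and report both.

G′ need not equal the thickening inside the rat. The mechanism and the extent of recovery are unconfirmed, so follow a few fresh pools through freezing and heating, dividing each stored reading by its fresh value.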